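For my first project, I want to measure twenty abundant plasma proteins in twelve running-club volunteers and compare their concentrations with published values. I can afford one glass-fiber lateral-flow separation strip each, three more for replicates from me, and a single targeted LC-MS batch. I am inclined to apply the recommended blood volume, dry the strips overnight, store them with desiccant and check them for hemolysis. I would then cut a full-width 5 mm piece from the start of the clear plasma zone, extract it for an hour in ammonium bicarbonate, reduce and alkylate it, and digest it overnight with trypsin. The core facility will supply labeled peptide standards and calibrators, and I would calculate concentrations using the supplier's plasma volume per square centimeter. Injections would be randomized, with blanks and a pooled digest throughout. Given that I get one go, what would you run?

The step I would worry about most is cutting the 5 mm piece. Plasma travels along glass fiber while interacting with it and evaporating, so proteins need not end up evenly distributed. Which stretch would give the steadiest amount per area? That had to be found by cutting strips up, because either end could plausibly be enriched. Recovery tends to peak right beside the red cells, at almost double the downstream level, and then flatten. The cause is unsettled and the evidence across devices is thin, but your chosen piece risks making every runner look high. Peptide standards arrive too late to correct this, and replicates would share the bias.

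I would cut each strip at 5 mm and 20 mm past the red-cell boundary, provided the plasma reaches that far, and put that whole piece through your workflow with reagents scaled to suit. On your three personal strips, also analyze the omitted first section in the same batch, which will show whether your device has this excess. Have some of the same blood spun for liquid plasma as well, so that you can check the supplier's volume factor and each protein's recovery before comparing the runners with published concentrations.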